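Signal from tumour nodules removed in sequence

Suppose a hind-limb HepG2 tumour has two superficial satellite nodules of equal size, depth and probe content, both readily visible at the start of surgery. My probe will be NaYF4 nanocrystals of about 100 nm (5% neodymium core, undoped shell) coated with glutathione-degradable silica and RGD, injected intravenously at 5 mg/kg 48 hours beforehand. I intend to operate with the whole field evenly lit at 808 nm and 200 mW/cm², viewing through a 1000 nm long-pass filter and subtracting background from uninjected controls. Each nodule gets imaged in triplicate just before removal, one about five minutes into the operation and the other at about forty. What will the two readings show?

I'll picture a neodymium ion in the second nodule, waiting an extra 35 minutes under the laser. It absorbs at 808 nm, emits mainly near 1060 nm, and returns to its ground state within a fraction of a millisecond. The extra exposure is about 420 J/cm², which would make me worry about an organic dye. Here, though, the transitions involve shielded 4f electrons in an inorganic lattice, protected further by an undoped shell. There is no conjugated structure to destroy, and 200 mW/cm² is very gentle for such a crystal. I expect negligible bleaching.

Would it get hot? Water absorbs weakly at 808 nm, and this irradiance is below the usual skin exposure limit of roughly 330 mW/cm². I would guess at a few degrees of warming at most, partly offset by cooling of the exposed tissue. Total neodymium emission above 1000 nm changes only slightly over that range, whereas losing a readily visible nodule would require most of its signal to disappear.

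Could the particle itself change or leave while it waits? It has already spent 48 hours in the animal, and glutathione has been working on the coating of internalised particles for much of that time. Another 35 minutes adds only about 1% to the time since injection. Particles of 100 nm lodged in tumour do not wash out on that timescale, and little should remain in circulation to add to them. Blood pooling over the nodule could dim it, but ordinary clearing of the field deals with that.

I therefore expect the two background-subtracted readings to be essentially equal, within the scatter caused by positioning and the tissue surface. The nodule imaged at forty minutes should be as readily visible as the one imaged at five, and no correction for illumination time or order of removal should be needed.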